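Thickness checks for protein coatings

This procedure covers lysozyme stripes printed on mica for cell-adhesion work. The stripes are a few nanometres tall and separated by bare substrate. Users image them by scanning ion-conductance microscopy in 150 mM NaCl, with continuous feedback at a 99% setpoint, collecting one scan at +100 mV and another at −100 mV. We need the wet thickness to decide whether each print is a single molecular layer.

1. Keep the scans separate. Each height includes the difference in pipette standoff between protein and mica. Standoff is greatest near zero charge and shrinks for either sign, so averaging can leave an error as large as the coating.
2. Prefer atomic force microscopy (AFM) at about 100 pN, because these stripes offer no step between equally charged surfaces. Otherwise, continue below.
3. Level and align scans taken 2–5 minutes after each bias switch. Calculate Δh = h(−100) − h(+100), which removes thickness. At these settings, protein charge minus mica charge is about 5.8 Δh, in mC/m² for Δh in nm.
4. Simulate standoff d(σ, V) over ±50 mC/m² with a Poisson–Nernst–Planck model of your own pipette, since standoff scales with radius.
5. Record bare-mica approach curves at both biases in quick succession to limit drift. Match their standoff difference to the model to obtain mica's charge, and hence the protein's.
6. Report t = h(V) − d(σ_protein, V) + d(σ_mica, V) with both raw heights. Check this estimate once by AFM, because the supporting evidence comes from lipids.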